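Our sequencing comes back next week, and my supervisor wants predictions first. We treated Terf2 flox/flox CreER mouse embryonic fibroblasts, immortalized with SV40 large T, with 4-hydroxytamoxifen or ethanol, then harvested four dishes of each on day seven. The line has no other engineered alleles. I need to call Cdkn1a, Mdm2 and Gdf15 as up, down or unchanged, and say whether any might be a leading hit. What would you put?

I would call all three up and pick Cdkn1a as a likely leading hit. I am less sure how far Mdm2 will move.

Answering "unchanged" would treat large T as a p53 knockout. Your cells should still make p53, and enough inhibition to immortalize them need not be enough to silence it through a week of telomere uncapping. Support for this comes from a single system, so commit to directions and leave fold changes open.

To test the calls, first confirm that TRF2 and its partner RAP1 have fallen on a western blot. Plate treated cells sparsely as well. They should form few or no colonies, and plentiful growth would suggest undeleted cells that could dilute your signal. Use quantitative PCR against the ethanol dishes to establish the size of each change.

When the reads arrive, run ranked enrichment with the Hallmark p53 set and a senescence set. A coordinated rise is more persuasive than Cdkn1a alone, since that gene can respond without p53. Proving dependence would require removing p53 itself.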